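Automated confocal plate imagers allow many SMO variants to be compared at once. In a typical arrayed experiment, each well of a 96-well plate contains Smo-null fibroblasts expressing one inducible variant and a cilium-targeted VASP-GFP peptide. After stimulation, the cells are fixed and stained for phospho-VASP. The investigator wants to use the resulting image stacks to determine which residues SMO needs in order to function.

Every variant needs two scores, one for reporter suppression and one for transcription. A single functional score misclassifies W622A/R632A/R633A (WRR), which can lower ciliary phospho-VASP without inducing Gli1. Using WRR as the plate's high control could therefore erase almost the whole assay window. The appropriate mutant control is A635S, designed to make the PKA pseudosubstrate a substrate. It also fails to induce Gli1, but suppresses the reporter less, without necessarily matching null cells.

1. Place null, wild-type and A635S wells on every plate, and prepare a duplicate plate for Gli1 mRNA.
2. Verify that ciliary SMO levels match, since overexpression can mask partial defects.
3. Apply 100 nM SAG for 24 hours and then 100 nM forskolin for 15 minutes. Titrate forskolin to an intermediate response and confirm that H89 blocks it.
4. Export sum projections, segment cilia on GFP, and dilate each mask by about ten pixels to define a surrounding ring.
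5. Using mean intensities, calculate (ciliary phospho-VASP − ring phospho-VASP)/(ciliary GFP − ring GFP). Compare biological replicate means.
6. Where suppression persists, test Gαi/o dependence with pertussis toxin at 100 ng/mL for 16 hours. Confirm that this blocks suppression by a ciliary Gαi-coupled receptor such as SSTR3.
7. Tabulate both scores, including disagreements. A SAG dilution series might reveal a partial defect, although this is untested for WRR.

A low ratio establishes neither normal PKA binding nor pathway activation, and it says nothing about PKA outside cilia. WRR may retain inhibitory activity, have a defect too subtle for the reporter, or disrupt another step toward transcription.

These expectations rest on limited evidence from tagged, induced SMO in fixed fibroblasts, and results across laboratories are inconsistent. Run a pilot plate containing WRR and the three controls, especially when changing cell type or expression level.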